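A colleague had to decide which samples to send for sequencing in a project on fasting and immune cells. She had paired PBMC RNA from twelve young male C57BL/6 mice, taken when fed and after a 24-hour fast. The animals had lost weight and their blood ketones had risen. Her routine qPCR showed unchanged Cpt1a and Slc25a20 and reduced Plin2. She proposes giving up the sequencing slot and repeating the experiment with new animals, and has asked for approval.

These results do not justify a repeat. She tested PPARα targets, which rise in PBMCs from fasting people. In mice fasted for 24 hours, flat Cpt1a and Slc25a20 with reduced Plin2 is the expected pattern, for reasons that remain unknown.

The sequencing decision should rest on the SREBP-1 lipid synthesis pathway, which is repressed as insulin drops. She should run Srebf1, Insig1 and Scd1 on her existing RNA. For each sample, ΔCt is target Ct minus mean reference Ct. For each mouse, fold change is 2^(−ΔΔCt), where ΔΔCt is fasted minus fed ΔCt.

If all three genes fall across the group, and glucose and insulin agree with the weight and ketone records, she should send the samples. If they stay flat, she should ask whether the baseline mice had really eaten, whether fed expression was near the detection limit, and whether cell composition changed.

Not every laboratory sees the same pattern, so she should also check the panel on any stored PBMCs from a verified fast in this colony.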